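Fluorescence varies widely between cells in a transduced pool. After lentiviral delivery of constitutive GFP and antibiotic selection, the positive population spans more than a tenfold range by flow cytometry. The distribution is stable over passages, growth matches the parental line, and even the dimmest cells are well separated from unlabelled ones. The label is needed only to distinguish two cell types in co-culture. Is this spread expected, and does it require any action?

Yes, the spread is expected, and it needs no action. Cells in a lentiviral pool differ in integration site, copy number and size, which readily produces a tenfold range or more. Your label is stable, leaves growth unchanged and separates the populations, so sorting or cloning would add little.

When you set up the co-culture:

- Set the gate using each cell type alone, keeping the dimmest GFP cells inside it and the brightest on scale.
- Gate on live singlets, because dying cells can lose GFP and mixed doublets score as positive.
- If you are imaging, choose an exposure that detects the dimmest cells.

Freeze a few early vials and use the pool as it is.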